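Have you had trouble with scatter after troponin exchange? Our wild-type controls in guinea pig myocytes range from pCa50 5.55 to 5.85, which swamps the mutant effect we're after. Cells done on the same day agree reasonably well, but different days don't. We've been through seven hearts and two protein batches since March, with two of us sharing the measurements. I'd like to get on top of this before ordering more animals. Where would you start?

I'd start with the pCa solutions. Agreement within a day points to something shared by that session, and in EGTA buffers a pH error of just 0.1 shifts pCa by about 0.2, most of your spread.

First plot your existing wild-type values by date, marked by solution batch, operator, heart and protein batch. Any heart measured on several days is especially useful, since disagreement there points away from the animal. These are the causes I'd consider, in order:

- Solution or temperature differences would show as steps at new batches or drift over time. Make one large batch, set its pH at the working temperature, freeze aliquots and log the bath temperature daily.
- Hearts may differ in phosphorylation, which persists in MyBP-C and the remaining native troponin. If values cluster by heart, run Phos-tag or Pro-Q Diamond on leftover tissue, and standardise anaesthesia and time to freezing.
- Exchange may vary with the day or protein batch. Save a sample from each exchange to measure replacement, check both batches for degradation and subunit ratio, and use single-use aliquots.
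- You may set sarcomere length differently from each other, and 0.2 µm can be worth around 0.1 pCa. Check the calibration and both measure the same cell.

The quickest direct test needs no new animals if you have frozen tissue. Take one high and one low heart, exchange each with both protein batches, and have both of you measure a few cells per combination side by side in one set of solutions. If the gap disappears, suspect solutions or daily handling. If it remains, you'll see whether it follows heart, protein or person. Unexchanged cells will show whether it was there beforehand.

Even if no single culprit emerges, run wild type and mutant from the same heart on the same day with the same operator, and analyse the paired differences by heart. That cancels most shared variation, and the scatter of those differences tells you how many animals to order.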